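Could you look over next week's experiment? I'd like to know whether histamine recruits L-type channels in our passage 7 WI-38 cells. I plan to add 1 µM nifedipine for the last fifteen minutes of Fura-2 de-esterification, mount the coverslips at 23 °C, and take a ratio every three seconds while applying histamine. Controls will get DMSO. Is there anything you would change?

Move the nifedipine addition onto the microscope, after recording has begun. At your dose and temperature it drives up the Fura-2 signal in WI-38 cells unaided, and at passage 7 you should expect that in virtually every cell. Your schedule would bury the rise in the baseline, so you might claim block that isn't there or overlook block that is. Here is the order I'd follow.

1. Image for two minutes in plain buffer. Add freshly prepared nifedipine, kept dark, and continue for all fifteen minutes with your experimental illumination. Do the same with matched DMSO on sister coverslips. Give both histamine at the end to prove that they can respond.

2. Inspect the stretch before histamine. If DMSO causes a rise, sort out the solvent or solution change and repeat. If only nifedipine does, take it out of this assay. You won't learn from this whether it activates another pathway or breaks down under ultraviolet light, but your next move doesn't depend on that. If both stay flat, carry it forward.

3. Depolarise with roughly 50 mM KCl, removing the same amount of NaCl. Don't settle for 20 mM. WI-38 cells don't respond to it, and it may be too mild to rule channels out.

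4. If Ca²⁺ enters, choose a blocker from another structural class, such as diltiazem. Watch it alone, then try it against KCl and histamine. I can't promise how this combination performs in WI-38, but I would start there. Should nifedipine prove silent and also block KCl entry at your settings, ordinary preincubation is fine.

5. If KCl evokes nothing, turn to Ca²⁺ removal and add-back, pretreating with 20 µM RN-1734 for TRPV4 and 20 µM BTP-2 for store-operated entry.

Write that histamine recruits L-type channels only if a blocker that leaves the baseline alone reduces both the KCl and histamine responses.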